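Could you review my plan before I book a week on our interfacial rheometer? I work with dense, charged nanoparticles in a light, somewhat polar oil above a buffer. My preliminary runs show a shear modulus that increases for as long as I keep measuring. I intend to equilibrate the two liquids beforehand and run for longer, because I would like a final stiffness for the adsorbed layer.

Test settling against water content before booking. Leave dispersions in dry, partly wet and saturated oil, and dry oil above buffer, for a week, copying your cell's material and depth. Record haze and supernatant concentration. Water can apparently aggregate particles, building a sediment that reads as growing stiffness even when the interface repels them, so equilibrating first could make matters worse. If wetness accelerates settling, use dried oil and stop before appreciable deposition. Since this explanation rests on limited evidence, also test adsorption by looking for lower pendant drop tension than in a particle-free blank, excluding impurities.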